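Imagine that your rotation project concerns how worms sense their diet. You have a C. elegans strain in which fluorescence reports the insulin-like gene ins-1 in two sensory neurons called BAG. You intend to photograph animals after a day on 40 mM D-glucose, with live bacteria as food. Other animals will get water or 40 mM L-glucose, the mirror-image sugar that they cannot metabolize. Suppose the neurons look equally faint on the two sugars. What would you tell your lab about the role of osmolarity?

Pictures like those arise because a dissolved sugar raises osmolarity and can also act as a particular molecule. Being nonmetabolizable does not make it inert. In these very neurons, a day on 40 mM L-glucose lowers the ins-1 reporter, as D-glucose does, yet the same concentration of the sugar alcohol sorbitol does not. With only the two glucoses, you would blame osmolarity, and you would be wrong. Perhaps both sugars react with proteins, or perhaps they take separate routes, but that is unsettled.

So run four conditions together: water, D-glucose, L-glucose and sorbitol. In a system that consumes sorbitol, substitute a solute that it leaves alone. Spread 400 µL of 1 M stock, or water, on each 10 mL plate to get about 40 mM. Dry the plates for 24 hours, seed them with E. coli OP50, and leave them for two nights at room temperature. Add mid-fourth-stage larvae, and image after 24 hours at 20°C.

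Now compare each glucose directly with water and with sorbitol, using confidence intervals. Merely failing to find a significant sorbitol effect tells you little. If all three solutes act alike, suspect osmolarity and confirm it with a chemically unrelated solute. If sorbitol is ambiguous, an unrelated solute is also the first thing to try. If only D-glucose acts, and L-glucose clearly matches water, L-glucose is an adequate control for that readout and dose.

What about the food? D-glucose still lowers this reporter on dead bacteria. If you suspect that live ones are eating your solutes, try all four conditions again on bacteria killed at 65°C for 40 minutes.

You could omit sorbitol if you wanted only the diet's total effect, or only to know whether a nonmetabolizable sugar works. But you asked about osmolarity, so include it. When L-glucose differs from both water and sorbitol, do not subtract it as background, and make sorbitol your reference.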